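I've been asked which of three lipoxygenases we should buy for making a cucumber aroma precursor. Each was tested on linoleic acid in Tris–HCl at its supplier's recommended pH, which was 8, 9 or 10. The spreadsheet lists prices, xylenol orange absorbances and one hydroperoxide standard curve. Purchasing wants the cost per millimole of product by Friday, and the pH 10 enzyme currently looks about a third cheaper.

That saving could vanish. Although the reagent is strongly acidic, equal product can look about twice as abundant in pH 10 Tris as in pH 8 Tris. The factor isn't firmly established, so I need my own slopes. I'll repeat the assays alongside blanks and linoleic hydroperoxide standards made in each enzyme's exact buffer, matching pH, batch and strength. Within each linear range, I'll calculate product as (reaction absorbance − no-enzyme absorbance) / that buffer's slope. Only those concentrations go into the costing.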